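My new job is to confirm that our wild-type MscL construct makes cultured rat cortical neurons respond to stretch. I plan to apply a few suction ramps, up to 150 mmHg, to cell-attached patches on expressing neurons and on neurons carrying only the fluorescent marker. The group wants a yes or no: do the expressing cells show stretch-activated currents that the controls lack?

MscL currents in these patches come in two forms, small partial bursts and larger, steadier full responses that stop sharply with the suction. That matters when ranking variants by sensitivity. Wild type and G22S look nearly alike by partial threshold and sit some 50 mmHg apart by full threshold, so mixing the forms can wash out a real difference.

Does any of that touch my job? I have one construct, and I'm only asking whether a current is present. Either form counts as a yes, provided it follows the suction and is missing from controls. Insisting on full responses would just throw away cells that answer the question.

The ordinary precautions are what I need. I'll use the same ramps in both groups, watch the seal so that leak isn't mistaken for channel activity, and fix my detection criterion before scoring coded traces. Each neuron will be one observation.

I'll go ahead with a few ramps per patch and compare the fraction of responding cells between the groups.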